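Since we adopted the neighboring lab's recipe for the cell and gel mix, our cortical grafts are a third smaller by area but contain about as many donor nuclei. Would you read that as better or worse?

I'd call it neutral for now, and wouldn't switch back on area alone. The same number of nuclei in two thirds of the area means about 50% higher density, with no apparent loss of yield. My best bet is that the new mix contains less gel, or gel that compacts or clears faster.

That assumes you delivered the same number of cells and measured at the same age. Compare the recipes for cell dose, gel fraction and final protein concentration, since needing more cells for the same count would be a step backward. Also estimate volume and total nuclei from a regular series, such as every sixth section, because a graft can look smaller just by changing shape.

Your existing tissue should separate the main possibilities, likeliest first:

- There may be less leftover matrix. If DAPI or H&E shows acellular pools in the old grafts and continuous tissue in the new ones, that is a modest improvement.
- The cells may have made less neuropil. Small, crowded somata with less MAP2 between them suggest slower maturation, which a later time point would test.
- The population may have shifted toward progenitors, with division masking cell loss. More Ki67, SOX2 or rosettes, together with a lower NeuN fraction, would count against the new mix if you want mature neurons.

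I'd start with the DAPI images you already have, scored blind with each animal as one data point. Look at the edges too, since a compact graft that has pulled away from the host is worse whatever its cell count.

If host contact, vessel density and neuronal fraction hold up, keep the new recipe. If they have slipped, run both mixes side by side with one cell preparation and one gel lot, as batch differences can easily pass for a recipe effect. If you're filling cavities with dense fetal cells in Matrigel, include 1 part gel to 4 parts medium in that run, since both richer and thinner mixes can give smaller grafts, and richer ones can leave gaps. The best ratio may differ between labs, so check fill and host contact before adopting it.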